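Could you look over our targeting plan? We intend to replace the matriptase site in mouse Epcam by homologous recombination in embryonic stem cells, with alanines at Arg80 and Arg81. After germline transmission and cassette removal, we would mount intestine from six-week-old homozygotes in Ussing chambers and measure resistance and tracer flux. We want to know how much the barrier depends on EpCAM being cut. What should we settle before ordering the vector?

Redesign the vector so that it changes only Arg80, the P1 residue just before the cut, to glutamine or leucine. Replacing both arginines is the usual way to stop a protease from shifting to its neighbor, but R80A/R81A homozygotes develop a severe gut leak and die at around two to three weeks, much like Epcam knockouts. You would have no six-week-old animals, and younger tissue would give you a null-like defect that you couldn't confidently assign to lost cleavage. Why the double mutant fails is unresolved.

Routine protein checks would not warn you. Its abundance and membrane localization look normal, and the human version dimerizes in transfected cells.

I would proceed in this order.

1. Co-express R80Q or R80L with matriptase and blot for cleavage beside wild type. Only if it is still readily cut should you add a conservative change at Arg81, and that allele would need the same full evaluation.
2. While making the line, obtain Epcam knockouts and intestine-specific matriptase knockouts.
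3. Compare your first homozygotes with both knockouts and with wild-type littermates. Follow survival, and examine histology and permeability at about three weeks. Your measurements must separate the two knockouts before they can place your allele. A match to the matriptase knockout is encouraging, although it doesn't prove a common mechanism.
4. Blot intestinal tissue too. Both single mutants look fully resistant in cells, yet some cutting persists in intestine lacking the matriptase inhibitor HAI-2. They remove roughly four-fifths or more of the excess cleavage there.

Plan animal care around colonic damage and a lifespan of two to three months, and expect a milder leak like that of the matriptase knockout. Drop any allele that tracks the Epcam knockout before expanding or crossing it. Order the R80Q vector, and book the chambers once the line passes that comparison.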